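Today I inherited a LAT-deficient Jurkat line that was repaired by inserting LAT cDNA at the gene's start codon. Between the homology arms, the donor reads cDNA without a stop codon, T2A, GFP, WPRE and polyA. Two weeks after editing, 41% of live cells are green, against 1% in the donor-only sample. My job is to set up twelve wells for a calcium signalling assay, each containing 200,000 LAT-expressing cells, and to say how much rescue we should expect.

A hasty calculation would put 200,000 total cells in each well and leave me with less than half the expressing cells I need. I have to divide by the corrected fraction, so I should first decide whether GFP measures it.

GFP can mislead when it has its own promoter just downstream of a promoterless cDNA. It then lights up wherever the donor is present, and the cDNA may yield almost no protein even with a polyA between them. That is known from narrow evidence, but it is why I read the map.

This donor has no internal promoter. LAT and GFP share one reading frame under the native promoter, so a ribosome translates LAT before it reaches GFP. Jurkat cells also keep this gene active. I can read the green fraction in the usual way, and nothing needs rebuilding.

1. I subtract the donor-only background from the edited sample, so 41% minus 1% gives a corrected fraction of about 0.40.
2. I divide 200,000 by 0.40, which gives 500,000 live cells per well.
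3. I multiply by twelve to get six million cells, and I will grow about seven million to cover handling losses.
4. I prepare unedited, donor-only and wild-type control wells at the same total density.
5. On the assay day, I recheck the green fraction and adjust the numbers if it has drifted. The routine LAT stain goes in the same run to compare expression per cell with wild type.
6. I record the calcium response by flow, using a dye that can be separated from GFP, and analyse both the whole population and the green gate.

This response is cell-intrinsic, so I expect the bulk culture to recover roughly two fifths of the gap between deficient and wild-type cells. The green cells should approach wild type if their LAT level is normal. I will expand the culture today.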